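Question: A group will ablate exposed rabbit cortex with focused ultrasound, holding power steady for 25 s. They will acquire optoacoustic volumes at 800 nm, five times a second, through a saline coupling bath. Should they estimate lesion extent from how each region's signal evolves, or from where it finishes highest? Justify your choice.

Model answer: The treatment changes both the source of the signal and the route by which it is excited. If those effects oppose each other, signal strength stops ranking the damage.

Heat strengthens optoacoustic emission, but in brain near 780 nm the focal signal can decline mid-sonication, probably because coagulation scatters light away from the core. Ranking by final signal could thus exclude the most damaged cortex. Reports are mixed, and for rabbit at 800 nm this is only a suspicion.

They should follow the evolution, first checking in histologically confirmed pilot lesions which way coagulation moves the signal. If it turns down, they should average fractional change in ellipsoidal shells 0.25–0.5 mm thick and fit an exponential heating curve to the sonication period. The lesion comprises shells whose rise clears the noise but is interrupted, starting with R² < 0.95 and calibrating against the pilots.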